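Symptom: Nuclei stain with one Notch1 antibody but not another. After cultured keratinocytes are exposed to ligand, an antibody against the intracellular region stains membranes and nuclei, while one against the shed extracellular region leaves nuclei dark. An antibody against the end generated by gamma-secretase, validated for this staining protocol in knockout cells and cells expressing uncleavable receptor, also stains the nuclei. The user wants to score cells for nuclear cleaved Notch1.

Diagnosis: This is the expected pattern after receptor activation. Disagreement between two antibodies becomes a problem when it is the sole evidence for processing. An intact protein may have an epitope buried in one compartment, making it appear cleaved there. In that situation, the form stays unidentified until cells without detectable cleavage have been stained for comparison.

Here, a validated reagent detects the cut end itself in the nuclei. Intact receptor lacks that end regardless of whether its extracellular region is accessible, so the identification does not depend on an absent signal.

Action: Proceed with routine scoring. Acquire stimulated and unstimulated samples at the same settings, avoiding saturation. Outline nuclei with a DNA stain, subtract background, and measure mean nuclear intensity in the cleavage-specific channel. Set the positive threshold from the existing negative controls and apply it to every sample. Report the proportion of positive cells for each independent culture, and describe the signal as cleaved Notch1. There is no need to investigate the difference between the other two antibodies first.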